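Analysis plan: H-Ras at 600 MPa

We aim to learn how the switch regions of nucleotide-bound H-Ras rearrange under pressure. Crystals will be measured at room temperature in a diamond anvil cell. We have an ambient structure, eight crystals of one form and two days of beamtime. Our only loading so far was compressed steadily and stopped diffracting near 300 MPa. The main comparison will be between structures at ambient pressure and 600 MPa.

The schedule will be built around an overnight hold near 200 MPa. Steady compression through a conformational transition is thought to leave a mixture of conformers that destroys long-range order, because the lattice switches cooperatively only slowly. We will therefore wait before the crossing rather than count on recovery at the target. A continuous ramp can understate the usable pressure range twofold or more.

1. We will stabilize the crystals in the pressure medium, first trying mother liquor enriched to 55–65% PEG 400. We will recollect the ambient reference in it, since concentrated PEG can bind and order loops.
2. We will confirm the failure threshold on an expendable crystal, following resolution and unit-cell volume. Solution values will not substitute, because packing shifts the equilibria.
3. We will bring a fresh crystal to about two-thirds of that threshold, checking that its volume is still falling linearly.
4. We will leave it there for 12–16 hours on the first night, and keep it even if its diffraction weakens.
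5. Next morning we will remeasure the pressure and climb to 600 MPa by 50 MPa every 5–10 minutes, a reasonable but untested rate.
6. We will collect once pressure and cell dimensions are stable. The second night is reserved for a fresh crystal with a longer hold or different holding pressure, should diffraction fail.

To identify the transition, we will plot volume against pressure and look for a break, which may be an expansion. We will also compare resolution, mean B-factors and Cα r.m.s. deviations below and across that break.

Evidence for this procedure is confined to one crystal form, and neither the minimum hold nor the best pressure is known. If failures persist, we will consider unfolding or a conformer that cannot fit the lattice, which waiting is unlikely to remedy.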